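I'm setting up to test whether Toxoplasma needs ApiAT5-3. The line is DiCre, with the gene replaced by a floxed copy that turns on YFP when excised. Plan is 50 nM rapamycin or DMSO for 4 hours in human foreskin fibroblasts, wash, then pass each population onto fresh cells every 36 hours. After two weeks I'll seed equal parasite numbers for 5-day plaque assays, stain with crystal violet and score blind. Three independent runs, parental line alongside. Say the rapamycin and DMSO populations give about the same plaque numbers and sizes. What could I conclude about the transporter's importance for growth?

The two weeks of passage before the plaque assay is what catches my eye. DiCre excision is rarely complete, so your rapamycin population will start with a few parasites that still have the gene, and they get about nine passages to compete with the knockouts.

That is plenty of time. As a rough illustration, if 2% escape excision and gain just threefold on the knockouts per passage, nine passages give them a 20,000-fold advantage, making them over 99% of the culture. The more the transporter matters, the more complete that takeover will be. You would then seed equal numbers of essentially gene-intact parasites in both arms and get matching plaques. Replicates, blind scoring and the parental line would not reveal this.

So similar plaques would not tell you that ApiAT5-3 is dispensable. You could get that result whether it is essential or irrelevant to growth, and crystal violet cannot show which genotype made each plaque.

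Your YFP reporter can settle it. Measure the YFP-positive fraction a day or two after treatment and at every passage, and confirm excision by PCR. Also set up plaque assays straight after the washout, checking the plaques for fluorescence before staining. If YFP parasites disappear over passage and make few or tiny plaques, the transporter matters for growth. If they persist at a steady fraction and make normal plaques, it is dispensable in these culture conditions.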